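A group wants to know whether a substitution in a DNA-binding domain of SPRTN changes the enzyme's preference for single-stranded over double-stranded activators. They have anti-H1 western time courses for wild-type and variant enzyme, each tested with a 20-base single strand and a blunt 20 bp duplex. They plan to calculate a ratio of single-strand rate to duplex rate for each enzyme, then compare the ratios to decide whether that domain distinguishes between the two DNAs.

The customary calculation takes each rate from the fading of the main western band, which wrongly treats everything in that band as intact. H1 missing only a 2 kDa C-terminal piece can remain there.

Write the true initial rate as v = c + d, where c represents these short clips and d represents deeper first cuts. The blot initially detects only d = fv, with f being the visible fraction. Hence:

Observed preference = true preference × f(single strand)/f(duplex).

Short blunt duplexes chiefly trigger clipping, so f(duplex) is small and the preference is inflated. The error need not cancel between enzymes, because the substitution might change cutting depth.

We therefore need f close to one everywhere. Labeling H1 solely on a cysteine at its final residue achieves this, since either cut detaches the dye. Repeat all four reactions with that substrate, freed of excess dye. Scan unstained Tris-Tricine gels, front included, and verify that products, especially the smallest peptide, exceed no-DNA and no-enzyme backgrounds.

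Fit the fraction of full-length fluorescence remaining to P + (1 − P)exp(−kt), where P is the plateau. Build both preference ratios from v = k(1 − P) before assigning the domain a role.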